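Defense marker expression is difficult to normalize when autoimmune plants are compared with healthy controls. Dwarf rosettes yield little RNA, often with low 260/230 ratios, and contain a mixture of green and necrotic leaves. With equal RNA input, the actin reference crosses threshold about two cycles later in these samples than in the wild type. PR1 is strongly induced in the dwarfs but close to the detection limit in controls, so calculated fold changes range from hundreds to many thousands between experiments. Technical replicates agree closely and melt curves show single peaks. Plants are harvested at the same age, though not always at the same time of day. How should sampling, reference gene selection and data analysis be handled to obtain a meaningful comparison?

Normalize to several validated reference genes and report PR1 relative to them on a log2 scale, rather than as fold change over wild type. The erratic fold changes probably come mostly from dividing by a barely detectable control value, while the actin shift could inflate them about fourfold.

1. Standardize sampling. Harvest at a fixed time after lights on, taking equivalent leaves and excluding dead tissue. Use at least four biological replicates, pooling several plants for each. Two-week-old plants often give better material because necrosis is less advanced.

2. Find out why actin is late. Run a fivefold dilution series of dwarf and wild-type cDNA. Steps should be about 2.3 cycles apart, and a gap between genotypes that narrows with dilution indicates PCR inhibition. A persistent gap suggests lower actin expression, degradation, overestimated RNA or poor reverse transcription.

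3. Improve the input. Clean up the RNA on a column with an extra wash, treat with DNase, check integrity and quantify by fluorescence. Reverse transcribe equal amounts, around 200 to 500 ng. Low 260/230 ratios alone are common in dilute samples and need not disqualify them.

4. Test several references. In Arabidopsis, try PP2AA3, SAND, TIP41-like and UBC21, assess them across genotypes with geNorm or NormFinder, and use the geometric mean of the best two or three. If only actin shifts, drop it. If all shift together, suspect RNA quality or input.

5. Analyze delta Cq values. Confirm primer efficiencies of 90 to 110%, plot reference Cq minus PR1 Cq for each biological replicate, and use ANOVA with experiment as a block. Report controls below the quantification limit as such, giving induction as a lower bound instead of assigning a Cq of 40.

For comparing suppressed or intermediate lines, the autoimmune parent makes a much steadier calibrator than wild type. Adding ICS1 or EDS1, which have measurable basal expression, provides a useful cross-check.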